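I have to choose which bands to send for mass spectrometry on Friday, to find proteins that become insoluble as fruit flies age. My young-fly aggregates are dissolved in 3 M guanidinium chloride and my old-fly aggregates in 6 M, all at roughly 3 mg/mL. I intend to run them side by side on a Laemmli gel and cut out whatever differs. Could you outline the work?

Bands picked from that gel could reflect unequal salt instead of age. Dilute the old-fly extracts with an equal volume of water to reach 3 M, then match protein loads. Boil four volumes with one of 5× Laemmli buffer and load straight away. Expect guanidinium to precipitate SDS, which need not force a cleanup. Run at 80 V until solids appear and the dye is inside the stacking gel. Then cut the power, flush the wells and change the running buffer. Finish, stain and excise. This is lightly tested, so check standards with and without guanidinium, spaced well apart.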